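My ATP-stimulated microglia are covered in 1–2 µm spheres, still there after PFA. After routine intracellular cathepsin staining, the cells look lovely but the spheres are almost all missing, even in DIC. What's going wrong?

The permeabilization step is most likely stripping or destroying them. ATP-induced blebs and microvesicles are membrane sacs with little cytoskeleton, and PFA barely fixes lipids, so methanol or detergent, even well below routine strength, can remove them while the cell body survives. The other possibility is that washing or mounting shears them off.

To tell which, watch one fixed field in DIC, first through a few PBS washes and then as you add your usual detergent. Loss in PBS indicates shear, while spheres dissolving or drifting away intact only after detergent implicate permeabilization.

For the next attempt, use a glass-bottom dish and add an equal volume of warm 8% PFA directly to the medium for 15 minutes, then continue in 4% PFA in PBS, for 45 minutes in total at 37 °C. Rinse gently, permeabilize with 0.0015% SDS plus 0.0006% Triton X-100 in PBS for 8 minutes at room temperature and wash once, gently. Keep all later buffers detergent-free. Exchange liquids slowly at the wall, never drain the dish, and image in PBS without mounting.

This is a macrophage recipe and may not reach cathepsin in your microglia, so include detergent-free and isotype dishes to judge losses and signal. You may still lose roughly half the spheres, so count in DIC before staining.

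If signal is weak, try 0.02 to 0.05% saponin instead, keeping it in the block and antibody solutions because its effect is reversible. If the spheres still vanish, add 0.05 to 0.1% glutaraldehyde to the fixative and quench with 100 mM glycine, checking for autofluorescence and loss of antibody signal.

The fallback is to avoid permeabilization altogether and image live with a cell-permeable substrate such as Magic Red for cathepsin B or L. It reports activity, so a dark sphere could still contain inactive proenzyme.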